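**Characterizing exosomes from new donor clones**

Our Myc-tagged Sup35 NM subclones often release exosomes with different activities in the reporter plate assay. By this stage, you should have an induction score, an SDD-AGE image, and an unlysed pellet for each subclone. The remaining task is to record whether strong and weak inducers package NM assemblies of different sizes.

1. Match pellets for NM in PBS, because amine buffers consume glutaraldehyde.
2. Include exosomes and lysate containing only soluble NM. These exosomes may smear when the lysate does not, so smears alone cannot demonstrate aggregation.
3. Before any detergent, incubate with fresh glutaraldehyde (0.005%, 15 minutes, 37°C). This captures small oligomers that can differ despite identical SDD-AGE images.
4. Stop with Tris, run SDS-PAGE, and immunoblot, keeping the gel top to retain large multimers.
5. Compare monomer, oligomer, and multimer proportions between clones. Treat sizes as relative, since linking is incomplete.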